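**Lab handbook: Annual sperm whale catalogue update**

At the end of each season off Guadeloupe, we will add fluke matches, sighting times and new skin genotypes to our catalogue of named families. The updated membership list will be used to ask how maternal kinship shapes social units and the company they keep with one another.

1. **Preserve old labels when applying the two-hour, two-year linking rule.** It ignores time apart, so it can hide mergers and subdivisions.
2. **Compare yearly same-day identification rates between and within previously defined subsets.** Much lower rates between them reveal a gap, though not whether whales separate or go unphotographed.
3. **Date steady mergers, and try subset labels for lasting gaps.** No cutoff distinguishes these, so test kinship pooled and split.
4. **Rerun between-unit kinship tests without any merging pair.** One related pair can create most of a weak trend.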